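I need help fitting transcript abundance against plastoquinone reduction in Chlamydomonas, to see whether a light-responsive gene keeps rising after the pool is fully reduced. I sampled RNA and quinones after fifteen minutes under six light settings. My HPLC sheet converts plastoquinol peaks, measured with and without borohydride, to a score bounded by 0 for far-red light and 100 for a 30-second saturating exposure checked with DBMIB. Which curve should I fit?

Fix the horizontal axis before choosing a curve. Minutes of illumination can push Chlamydomonas well beyond a brief saturating reference, even one confirmed by DBMIB, probably because stored plastoquinone exchanges with the active pool. Your bounded score would pile different samples at 100, making expression seem to rise after reduction had stopped. Instead, plot and fit against F, the untreated peak divided by the borohydride-treated peak, marking both references. Keep 100 × (F − F_ox)/(F_red − F_ox) as an uncapped secondary index. Neither quantity establishes when thylakoid plastoquinone is fully reduced.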